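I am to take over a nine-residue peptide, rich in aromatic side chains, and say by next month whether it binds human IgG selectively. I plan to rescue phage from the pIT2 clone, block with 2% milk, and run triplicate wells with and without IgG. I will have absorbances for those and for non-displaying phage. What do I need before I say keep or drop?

A quick "nonspecific" verdict from high milk readings could blame my peptide for background that depends on the 27-residue His/myc linker. For one IgG-binding peptide, substituting three alanines cuts that background and preserves binding. Whether tags or length cause it remains open, and I must check that mine benefits too.

So if my clone sticks while non-displaying phage stay low, I will replace the linker with exactly three alanines by inverse PCR and repeat the plate using anti-phage antibody. If IgG then clearly beats milk, I will keep it.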